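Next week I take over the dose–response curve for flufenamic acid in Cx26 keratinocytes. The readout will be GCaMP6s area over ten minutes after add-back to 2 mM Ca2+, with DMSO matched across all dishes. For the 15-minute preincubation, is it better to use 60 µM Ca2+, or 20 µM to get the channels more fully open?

Solvent effects can't masquerade as a dose response, since every dish gets the same DMSO.

But this readout includes the cell's reaction to the event I'm studying. Whenever a secondary reaction provides the bulk of a signal, conditions ideal for the primary event can still ruin the measurement by suppressing it.

Here, entry through the channels probably makes the brief spike, while most of the area lies in a later wave that may be intracellular amplification. Without it, the top of my curve would sink towards the bottom, and partial block would be hard to resolve.

In keratinocytes, 20 µM can eliminate the wave that 60 µM preserves, although this is known from only one line. Keeping the wave matters more than extra opening, so I'll preincubate at 60 µM, at room temperature. I'll run vehicle dishes first, and start dosing only once I see the spike within 20 seconds and the broad peak at two to three minutes.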